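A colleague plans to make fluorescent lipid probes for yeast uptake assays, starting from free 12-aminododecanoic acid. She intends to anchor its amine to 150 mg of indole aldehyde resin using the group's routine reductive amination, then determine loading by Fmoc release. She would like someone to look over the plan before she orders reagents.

The resin and assay are suitable, but the customary conditions need two changes. Her amino acid is poorly soluble in THF and dichloromethane, so she should form the imine in 3:2 acetic acid/methanol. She should also dry that mixture with molecular sieves. Trimethyl orthoformate looks more compatible with acid, yet choosing it would forfeit around two thirds of her loading.

The revised procedure starts with the resin, 5 mL of anhydrous methanol and a full 5 g of 3 Å sieves. She adds 523 mg of amino acid (2.43 mmol), completely dissolved in 7.5 mL of glacial acetic acid. After 18 hours of horizontal shaking at 37 °C, she pours the suspension off the sieves and reuses the supernatant to retrieve stragglers. It then stirs for 18 hours at room temperature with 229 mg of NaBH3CN in 2.5 mL of anhydrous methanol. Hydrogen and possible HCN require a vented tube in the hood, with liquids treated as cyanide waste. Methanol washes clear the dust.

These conditions are established for her chain length, resin and scale, so she should adopt them without a pilot.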